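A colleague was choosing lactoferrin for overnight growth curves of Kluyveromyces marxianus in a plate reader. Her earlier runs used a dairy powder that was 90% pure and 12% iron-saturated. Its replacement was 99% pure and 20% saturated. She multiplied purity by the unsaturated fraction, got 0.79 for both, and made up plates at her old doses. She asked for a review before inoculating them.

Those doses may be far too low. Largely intact lactoferrin can be about 16-fold weaker than fragment-rich powder, even after iron removal, probably because some fragments are much more antifungal. Check both products for fragments by SDS-PAGE at 2 and 100 μg per lane. Then prepare untreated, iron-depleted and iron-loaded portions of each, remeasure protein, and run curves up to about 1,024 μg/ml. Compare portions within a product for the iron effect, and depleted products for the source effect. Few products underpin that estimate, so let your curves set the dose.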